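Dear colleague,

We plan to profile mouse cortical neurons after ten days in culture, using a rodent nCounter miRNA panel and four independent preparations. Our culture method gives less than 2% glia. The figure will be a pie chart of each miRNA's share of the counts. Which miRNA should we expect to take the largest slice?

Dear colleague,

Glial contamination is unlikely to decide the winner in cultures that pure.

Your chart, though, describes whatever survives a detection step, and sequences can pass such steps very unequally. Cloning an even pool of synthetic DNAs can leave many designs missing, for unresolved reasons, and picking more colonies barely helps.

Biology makes miR-124 a strong candidate, but a poor probe response would hand its slice to others. The human v1 kit can miss it even when qRT-PCR indicates that it dominates induced neurons. The cause is unknown, so for your panel this is only a suspicion.

Run synthetic miR-124, which should count strongly, and put miR-124 on your qPCR list whatever its rank. If it is abundant but missed, choose two anchor miRNAs measured well by both methods in the same RNA. Calculate anchor counts × 2^(anchor Cq − miR-124 Cq) for each, insert the average, and redraw every slice, marking that one as qPCR-derived.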